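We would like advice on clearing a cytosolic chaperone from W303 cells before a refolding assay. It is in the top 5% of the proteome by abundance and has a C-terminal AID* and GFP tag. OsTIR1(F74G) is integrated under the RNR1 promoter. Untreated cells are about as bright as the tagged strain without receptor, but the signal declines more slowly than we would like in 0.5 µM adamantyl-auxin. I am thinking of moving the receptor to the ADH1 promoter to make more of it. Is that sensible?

Your receptor is under RNR1, a weak promoter, and your target is highly abundant. That is the combination in which receptor can really be in short supply, so your plan is sensible. Extra receptor becomes a liability at the very high levels given by TDH3, where it can increase both basal degradation and the amount left after treatment. Neither your present strain nor the proposed one is in that range.

1. Integrate ADH1-driven OsTIR1(F74G) into the tagged parent. Leave the degron as it is, so that only the promoter changes.
2. Grow the new and old strains in the same medium, together with an untagged strain and the tagged strain without receptor.
3. Add 0.5 µM adamantyl-auxin to growing cultures, and record fluorescence at 0, 15, 30, 60, 90 and 120 minutes. Add later samples if it is still dropping.
4. Call the readings F(t), the untagged value B and the receptor-free value N. Work out the proportion of chaperone left as (F(t) − B)/(F(0) − B), and the loss before treatment as 1 − (F(0) − B)/(N − B).
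5. Adopt the new strain if it leaves less chaperone at the time of your assay and its untreated level is acceptable.
6. If you need a little more depletion, try up to 5 µM adamantyl-auxin, expecting only a small benefit.
7. Should the untreated level fall too far, use GEM-GAL to express the receptor, with a short pre-induction in 800 nM estradiol. Avoid inducing overnight, which increases basal loss.

Allow two hours or longer for a protein of this abundance, even after the swap. The very most abundant proteins may lose only a tenth to a half of their pool, probably because synthesis keeps replacing them. The time course will show whether your chaperone is among them.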